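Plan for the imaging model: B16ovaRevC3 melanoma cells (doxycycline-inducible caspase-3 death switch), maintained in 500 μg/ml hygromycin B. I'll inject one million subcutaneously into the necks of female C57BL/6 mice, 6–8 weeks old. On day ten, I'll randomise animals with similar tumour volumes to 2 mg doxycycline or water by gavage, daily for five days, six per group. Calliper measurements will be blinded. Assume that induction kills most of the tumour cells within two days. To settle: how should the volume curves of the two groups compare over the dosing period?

I first wonder whether leaky caspase-3 expression, or the selection of this line, could slow growth without doxycycline. It could, but both groups receive the same cells and are randomised with established tumours of similar size. Leakiness would have to nearly halt growth to obscure the comparison, and cells that expand in culture and form tumours by day ten are unlikely to be that impaired.

Next I consider that callipers measure dead tissue and swelling as well as living cells. That could delay shrinkage by a day or two, but apoptotic cells shrink and are cleared, while the controls keep growing. Cells that have lost the switch without hygromycin could also regrow, but if most of the tumour dies, the survivors are unlikely to close that gap within five days.

I therefore expect the curves to start together and separate clearly by about the second or third day of dosing. The water group should grow steadily, doubling roughly every two to three days. The doxycycline group should stall and then regress, finishing below its starting volume and far below the controls. I would expect the volume loss to lag behind cell death, with any regrowth mainly appearing after the dosing period.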